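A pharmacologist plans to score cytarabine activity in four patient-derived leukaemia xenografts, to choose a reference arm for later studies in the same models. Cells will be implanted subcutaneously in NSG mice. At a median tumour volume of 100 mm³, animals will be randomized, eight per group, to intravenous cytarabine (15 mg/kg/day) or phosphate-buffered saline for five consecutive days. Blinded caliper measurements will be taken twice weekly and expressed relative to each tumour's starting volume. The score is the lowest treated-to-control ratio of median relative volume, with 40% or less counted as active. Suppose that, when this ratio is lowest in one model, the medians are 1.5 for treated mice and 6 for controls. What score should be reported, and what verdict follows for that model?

If this score led to a poor choice of reference arm despite randomization, blinding and well-behaved controls, the cause would have to be something that the comparison between arms cannot reveal. The implantation site is one candidate, because both arms share it. A subcutaneous mass has different perfusion from marrow and lacks its protective stroma, so cytarabine exposure and sensitivity could differ from those in disseminated leukaemia. However, the purpose is to choose a reference for later studies in these same models. Any effect of the site will carry over to those studies, and would mislead only if the verdict were extended to marrow disease or patients.

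Working back from the final number, another candidate is the selection of the lowest ratio across several measurement days, which tends to favour a chance dip. To change the verdict, the treated median would have to be above 2.4 instead of 1.5, or the control median below 3.75 instead of 6. For tumours starting near 100 mm³, the first case means about 240 mm³ instead of 150 mm³. Successive measurements follow the same tumours and each median draws on eight mice, so selecting the best day is unlikely to create a gap that large. The sixfold growth of the controls also shows that there was ample growth against which to detect inhibition.

The score to report is 100 × 1.5/6, or 25%. This is below the 40% threshold, so cytarabine is active in that model and is a reasonable reference arm at this dose and schedule. Because the median treated tumour was still 50% above its starting volume, the activity at that time point is growth inhibition rather than regression.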